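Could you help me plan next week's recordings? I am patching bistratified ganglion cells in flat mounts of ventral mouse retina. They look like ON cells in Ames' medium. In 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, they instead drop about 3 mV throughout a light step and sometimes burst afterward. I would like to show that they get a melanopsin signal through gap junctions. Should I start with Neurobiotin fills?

Start by adding 1 μM ACET, which blocks GluK1 kainate receptors. Your DNQX may be leaving some cone transmission to OFF bipolar cells intact. With ON input suppressed, you would see their excitation fall in light and return at offset. A melanopsin signal passed through gap junctions should depolarize the cell.

1. Hold each cell through plain Ames', L-AP4, your full mixture, and that mixture plus ACET.
2. In every solution, give 15-second steps from about 11 to 13.5 log photons/cm²/s.
3. Follow the voltage floor beneath the spikes, and subtract baseline from its final five seconds. Score offset bursts separately.
4. Leave other cells in your original mixture equally long, so slow wash-in cannot masquerade as an ACET effect.

If ACET largely removes the drop and burst, report residual OFF input. Pursue fills and melanopsin staining if a slow, intensity-dependent depolarization survives.

Support for this leak is narrow and other groups' results are mixed, so let your own voltage recordings decide. A silent multielectrode array would not settle it.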